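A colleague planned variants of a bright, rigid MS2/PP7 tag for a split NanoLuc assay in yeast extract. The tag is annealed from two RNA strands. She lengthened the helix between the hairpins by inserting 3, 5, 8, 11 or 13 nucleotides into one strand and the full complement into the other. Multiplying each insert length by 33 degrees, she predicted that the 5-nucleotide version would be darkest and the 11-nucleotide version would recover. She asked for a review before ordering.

Her calculation is appropriate. Multiplying nucleotides by 33 degrees overstates rotation when the counted nucleotides pair with one another, because it then takes two to make a helical step. Here each counted nucleotide has a partner supplied by the second strand. Insert length already equals added base pairs, and she can proceed as planned.

First, she should fold each complete two-strand tag to confirm that the insert pairs as drawn and both hairpins survive.

Second, she should keep 33 degrees and 0.28 nm per pair. Her inserts give about 99, 165, 264, 363 and 429 degrees, with extensions ranging from 0.8 to 3.6 nm.

Third, she should rank by orientation and then by distance. Five pairs should give close to background signal, while eleven should recover partly. Junction geometry can shift these positions, and the supporting evidence comes from one scaffold family, so the whole series is worth making. It covers more than a turn, enough to distinguish a rebound from a steady decline with distance.

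Fourth, she should measure fold change over reporter without RNA, using low-affinity SmBiT to limit background. Single hairpins and a binding-defective mutant should stay dark, and a flexible tag provides a benchmark. She should titrate the RNA and compare matched amounts, because excess RNA puts the reporter halves on different molecules. Any dark variant should be checked for misfolding or failed annealing.

Fifth, if she needs more light, she should try both hairpin orders before changing hairpin stems or protein linkers. Order can decide whether there is any signal, whereas longer linkers are likely to help only modestly.

Finally, she should rescreen nearby lengths if she changes the reporter, since bulkier fusions may prefer a slightly different spacer. The order can go ahead unchanged.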